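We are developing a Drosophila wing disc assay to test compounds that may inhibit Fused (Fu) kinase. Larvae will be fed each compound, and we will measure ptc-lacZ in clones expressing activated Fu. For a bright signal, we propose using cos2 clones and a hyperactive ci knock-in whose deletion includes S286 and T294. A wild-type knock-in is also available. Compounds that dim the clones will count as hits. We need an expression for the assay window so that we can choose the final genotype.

An inhibitor can remove only what Fu contributes. Let A be clone reporter intensity divided by the anterior-posterior border intensity of untreated wild-type discs from the same experiment. The window is W = A(with Fu) − A(without Fu). Complete, specific inhibition should change the signal by about −W, so dimming identifies inhibitors only when W is positive.

The sign of W depends on Cos2 and the Fu sites together. Without Cos2, Fu roughly doubles the activity of intact Ci, but fails to stimulate, and often inhibits, Ci missing a site cluster. This holds even for hyperactive deletions that respond strongly with Cos2, which probably helps Fu act through incomplete sites. Your proposed clones may be bright, but W is likely to be zero or negative. A real inhibitor could make them brighter.

Choose the genotype as follows.

1. Map the deletion against all reported sites, including S218, S286/T294, S1230 and S1382. Retained sites do not guarantee a positive W.
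2. Use each knock-in as the sole Ci source, at matched dose in every background.
3. Measure activity in cos2 clones and in discs lacking Fu kinase activity, to learn how much brightness is independent of Fu.
4. Determine W for both alleles in smo clones and smo cos2 clones, testing two-sided. Wild type should rise without Cos2, confirming that the kinase works.
5. Stain full-length Ci to detect changes in abundance. Score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.
6. Compare borders with and without Fu kinase activity before dismissing the deletion as unresponsive.
7. Screen where W is clearly positive, most likely with wild-type Ci or with the deletion and Cos2 present.

The inhibition is unexplained and supported by limited work with membrane-tethered Fu, so let your measured W decide. Point mutants would be needed to attribute it to S286/T294, and it should not be assumed for normal border signaling or vertebrate Gli.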